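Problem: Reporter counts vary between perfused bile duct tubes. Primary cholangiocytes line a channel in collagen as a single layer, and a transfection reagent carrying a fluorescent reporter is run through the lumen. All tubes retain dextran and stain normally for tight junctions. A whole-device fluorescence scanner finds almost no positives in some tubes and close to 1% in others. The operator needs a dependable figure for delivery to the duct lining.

A scan without depth information cannot distinguish a cell in the lining from one stuck to its luminal face. Such adherent cells may be unpolarized and readily transfected, yet they cause no leak. When positives are scarce, a small difference in their number can change the result severalfold. Counting only the cells nearest the lumen increases their influence.

Remedy: Label nuclei, ZO-1 and E-cadherin, then take confocal sections no more than 1 µm apart in preselected regions. Outline the wall without looking at the reporter. Inspect each positive in two perpendicular cross-sections, following the local curvature. Mark it integrated if its nucleus lines up with adjacent nuclei and it joins their junctional network. Mark it overlying if it lies on the luminal side with lining cells behind it. Give 100 × integrated positives / all integrated cells, with separate totals for overlying and uncertain cells.

Caution: This cause is supported only by qualitative evidence from a different epithelium. A lining can also extrude cells after delivery, making the integrated figure too low. Before rejecting overlying positives, count luminal cells in untreated tubes, look for positives in luminal flushes, and fix tubes earlier to see whether expression begins in the wall.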